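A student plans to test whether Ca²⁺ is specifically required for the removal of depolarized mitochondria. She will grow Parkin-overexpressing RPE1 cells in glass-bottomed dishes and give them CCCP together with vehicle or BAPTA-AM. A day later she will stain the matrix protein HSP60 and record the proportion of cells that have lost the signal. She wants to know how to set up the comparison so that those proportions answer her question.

A mitochondrion disappears in this assay only if it is both selected for removal and processed by the general autophagy machinery. A failure at either stage leaves HSP60 behind, and the method follows from that.

1. Reduced clearance can point to a mitophagy-specific defect only when general autophagy is still working. The cell counts alone cannot establish this.

2. In these cells, 10 µM BAPTA-AM markedly reduces general flux, whether or not CCCP is present. Its strong block of clearance therefore cannot answer her question. The flux loss probably explains part of the block, but how much is unsettled.

3. She needs a dose that inhibits clearance while sparing flux. Here, 5 µM gives weaker inhibition with no detectable flux change. She can treat with CCCP and chelator for 3 h, then score after 21 h in fresh medium. The brief exposure has not been shown to protect flux.

4. Any other dose or cell line needs flux measured first. Lipidated LC3 is continually made and degraded, so blocking degradation reveals its turnover: flux ≈ lipidated LC3 with bafilomycin A1 − lipidated LC3 without it. She should treat replicate wells with vehicle or each dose, with and without CCCP, each with and without 200 nM bafilomycin A1.

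5. The comparison counts only if bafilomycin clearly raises the band in vehicle. A matching rise with chelator means keeping the dose, and a smaller rise means lowering it and retesting. Clearance is scored in matched wells without bafilomycin.

6. That test can miss a small loss and says nothing about cause. Even 5 µM might act off target, so a Ca²⁺ requirement needs evidence without BAPTA. Silencing the mitochondrial Ca²⁺ uniporter, or all three IP3 receptors together, reduces clearance by microscopy, though immunoblots can miss the defect.

She should use 5 µM and pair it with one of these knockdowns, imaged in the same way and given its own flux control.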